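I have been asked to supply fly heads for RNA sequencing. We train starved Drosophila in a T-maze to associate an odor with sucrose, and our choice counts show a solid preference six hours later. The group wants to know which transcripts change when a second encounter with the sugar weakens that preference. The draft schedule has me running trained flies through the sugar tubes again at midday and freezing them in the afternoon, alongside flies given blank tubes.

A quick job would label these heads "weakened memory" when the memory was probably intact. Sucrose in maze tubes leaves learned approach essentially unchanged, so we could end up sequencing the response to a snack. I need to give the sugar in vials like the starvation housing, with no added odor, since even a novel odor protects the memory. Merely leaving the training context is not the explanation, because vials also work for vial-trained flies.

My schedule will be as follows.

1. I will house flies before and after training in 25 ml vials with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. I will line matching vials with dried sucrose paper, or plain paper for controls. Arabinose and ordinary food will not substitute.
3. Three hours after training, I will tip both groups in for five minutes, handling them in parallel and alternating the order between runs.
4. I will return them to sugar-free agar. At six hours after training, I will test part of each batch in the maze and freeze the rest.
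5. I will score (rewarded-odor flies − other-odor flies) / total, averaging two reciprocally trained sets per replicate, with at least ten replicates per condition.
6. To check satiety, I will add groups given five minutes of ordinary food, or sucrose three hours before training. Neither should score lower.

Nothing goes for sequencing until the plain-paper controls remember and the re-exposed flies score below them. If they do not differ, I will check the vials and stray smells first.

The samples will be labeled "reduced memory expression," since a learned neural response can survive this treatment. The evidence comes from one laboratory, concerns sucrose and covers about a day, which makes our own behavioral check essential.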